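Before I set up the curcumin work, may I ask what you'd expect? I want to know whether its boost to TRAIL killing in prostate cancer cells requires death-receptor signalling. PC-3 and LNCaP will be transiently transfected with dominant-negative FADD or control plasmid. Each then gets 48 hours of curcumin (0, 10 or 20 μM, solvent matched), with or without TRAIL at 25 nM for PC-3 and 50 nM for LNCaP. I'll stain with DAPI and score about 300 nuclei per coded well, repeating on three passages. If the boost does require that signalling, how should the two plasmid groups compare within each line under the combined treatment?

With transient transfection and DAPI scoring, you'll be counting nuclei whether or not they received plasmid, so I wonder first about uptake. Could unequal efficiency fake protection? The control plasmid should leave TRAIL signalling intact, so it hardly matters whether 30% or 50% of those cells take it up. The groups would have to differ substantially in transfection toxicity, which is unlikely with the same DNA amount and reagent, and your untreated wells would reveal it. Uptake of dominant-negative FADD mainly sets how much protection you can see.

So if the boost requires death-receptor signalling, the dominant-negative group should have clearly fewer apoptotic nuclei than the control group under combined treatment, in both PC-3 and LNCaP. The extra killing from adding curcumin to TRAIL should shrink, probably most visibly at 20 μM. Expect partial protection, because untransfected cells remain sensitive. As a rough illustration, if controls reach 50% apoptosis over a 10% background and half the cells are fully protected, you'd see about 30%.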